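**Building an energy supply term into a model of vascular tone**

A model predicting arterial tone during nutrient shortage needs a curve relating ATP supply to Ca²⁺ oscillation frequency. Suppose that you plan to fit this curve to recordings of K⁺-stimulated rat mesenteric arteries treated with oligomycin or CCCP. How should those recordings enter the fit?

Assigning all inhibition to ATP can exaggerate the model's energy sensitivity. In opened arteries at 20°C, oligomycin dampens oscillations at least partly through reactive oxygen species (ROS), resembling CCCP by another mechanism. Published findings are mixed, so examine your preparation before fitting.

Apply each drug at 1 µM, and vehicle, with and without the antioxidant MitoTEMPO at 10 µM, and measure total ROS. Exclude from the ATP term any inhibition relieved beyond MitoTEMPO's own effect. For the remainder, measure ATP, and fit a provisional curve only where ATP actually falls.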